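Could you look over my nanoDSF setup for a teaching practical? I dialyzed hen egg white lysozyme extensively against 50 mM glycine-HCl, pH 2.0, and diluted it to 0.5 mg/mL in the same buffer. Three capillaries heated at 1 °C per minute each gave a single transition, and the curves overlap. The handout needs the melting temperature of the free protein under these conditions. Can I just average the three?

Yes, you can. Stray metal such as zinc can inflate a protein's Tm by binding surface groups, particularly histidines above about pH 6.5. Under those conditions, you would compare Chelex-treated and untreated samples first. Your protein was dialyzed and melted at pH 2.0, where histidines, amines and most carboxylates are protonated and will not hold trace metal appreciably.

Go ahead with the curves you have. Take each Tm from the first-derivative peak of the fluorescence ratio, and report the mean and standard deviation with the buffer, pH, concentration and heating rate.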